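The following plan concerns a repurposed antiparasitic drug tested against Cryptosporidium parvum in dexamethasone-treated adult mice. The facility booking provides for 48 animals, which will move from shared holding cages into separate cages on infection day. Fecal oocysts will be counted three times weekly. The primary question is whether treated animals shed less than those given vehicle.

The move into separate cages threatens the vehicle arm. Isolation can reduce the proportion shedding from nearly all to roughly three in five and sharply depress counts, leaving the drug little to suppress. We will therefore amend the booking to twelve cages of four, randomized six per arm. Marked mice will be removed only briefly to provide pellets. Each animal's log(mean count + 1), zeros retained, will be modeled with a random cage effect. Since evidence on housing is limited, a pilot will first verify control shedding under these conditions.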